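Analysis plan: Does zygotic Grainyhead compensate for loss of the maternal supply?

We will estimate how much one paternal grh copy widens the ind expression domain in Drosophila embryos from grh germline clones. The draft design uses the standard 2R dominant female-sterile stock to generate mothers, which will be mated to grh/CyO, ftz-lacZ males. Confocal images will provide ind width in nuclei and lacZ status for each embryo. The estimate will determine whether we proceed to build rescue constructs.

The reporter that defines our comparison groups may itself need maternal Grh. That mechanism is uncertain, but undetected balancer embryos would be scored as zygotic nulls, inflating that group up to twofold and obscuring rescue.

We will therefore first calculate the striped fraction among suitably staged clone embryos, expecting one-half. Embryos from wild-type mothers and the same fathers will control for staining. If the fraction is low, unstriped embryos will remain ungenotyped, and the rescue estimate will await a marker validated in this background. Only then will we compare ind widths between closely staged genotypes.

The source of embryos must also change. The common 2R ovoD chromosome is lethal over grh alleles, probably through an insertion in grh, so the draft cross would yield essentially no mothers. We will instead heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the resulting females to GFP-free males, and hand-select nonfluorescent embryos before fixation. Only homozygous mutant germlines produce these. Unshocked females will control for sorting errors, and an independent allele will test for second-site effects.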